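Broth screening is meant to find compounds that stop bacteria growing. With the plant chemicals called flavonols, Staphylococcus aureus may be held back at an intermediate dose and flourish at a higher one, perhaps because the compound aggregates. A top-dose screen then throws away real hits.

Agar well tests can fail in the same direction. An oily peptide may produce a bacteria-free ring when a few micrograms are applied, and no ring with much more. Nobody knows why. Both cases involve hydrophobic substances whose useful range has an upper end.

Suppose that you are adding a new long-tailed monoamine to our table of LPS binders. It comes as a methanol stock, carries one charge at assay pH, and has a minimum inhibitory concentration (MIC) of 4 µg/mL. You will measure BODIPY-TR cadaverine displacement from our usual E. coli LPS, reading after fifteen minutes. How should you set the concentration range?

This is another hydrophobic substance whose response may reverse with dose. Read fluorescence as you would growth inhibition or ring size: a range set too high could put a good binder at the bottom of our table.

The mechanism need not be the same. Here the probe is probably quenched in mixed amine–LPS micelles. From limited experience, expect sizeable displacement at a quarter of the MIC and a possible fall from twice the MIC, even below the critical micelle concentration.

1. Run a pilot up to 16 µg/mL to locate the peak. Include LPS, since compound and probe alone can miss the fall.
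2. Under identical conditions, measure 0.5, 1, 2 and 4 µg/mL, going lower if the peak comes early.
3. Report declining points as suspected quenching, and omit them from fits.
4. Enter results from the rising portion only, without treating the peak as saturation.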